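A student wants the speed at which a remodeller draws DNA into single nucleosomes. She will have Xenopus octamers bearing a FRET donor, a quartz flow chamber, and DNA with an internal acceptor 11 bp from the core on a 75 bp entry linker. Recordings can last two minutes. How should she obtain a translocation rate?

The reporter is fixed to a component that must make close contacts during the reaction. Such additions can be harmless at rest and still distort a response. Mouse brain clocks with luciferase fused to PER2 keep nearly normal time, yet respond less to its partner CRY1, possibly because of the fusion.

Here the demanding moment comes when the acceptor reaches the wrapped core. It can hinder sliding, probably by physical obstruction, so rises ending in resets may be aborted attempts whose slopes understate the true speed. This is not found in every laboratory and must be checked.

She should first compare her construct with unlabelled and exit-labelled nucleosomes on native sliding gels, matching linkers and conditions. If hers yields less product, she should time steps with the exit dye, preserving the long entry linker. Either way, she needs recordings with enzyme alone and with a non-hydrolysable analogue. Binding can cause a slow rise of about half the height, with equally common resets, so she should fit only movement beyond those controls.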